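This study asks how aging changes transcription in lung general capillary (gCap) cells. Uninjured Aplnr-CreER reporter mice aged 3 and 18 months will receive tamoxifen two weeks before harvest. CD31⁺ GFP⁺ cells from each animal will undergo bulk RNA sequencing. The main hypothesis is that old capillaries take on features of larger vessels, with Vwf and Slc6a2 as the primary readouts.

Both primary readouts are expressed by veins, some of which this driver labels, and both can also rise within aged gCap cells. A bulk increase would therefore prove neither regulation nor contamination.

Arteries and veins hold approximately 4% of labeled cells in sections, although the smallest may escape counting and sorted purity has not been measured. We will consider our samples gCap-enriched regardless of Gpihbp1, which venules share.

The deciding analysis will localize Vwf and Slc6a2 in age-matched sections or single-cell profiles. We will accept the hypothesis only if expression rises in capillary cells themselves.

Before bulk collection, we will test a candidate CD157⁻ Kit-high gate at each age, within live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, using fluorescence-minus-one controls. Parent, selected, and rejected fractions will be compared for arterial Gja5 and several venous markers not used in sorting, including Amigo2. Vwf and Slc6a2 will not guide gate tightening in old mice. If depletion fails, bulk findings will be attributed to gCap-enriched Aplnr-lineage endothelium.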